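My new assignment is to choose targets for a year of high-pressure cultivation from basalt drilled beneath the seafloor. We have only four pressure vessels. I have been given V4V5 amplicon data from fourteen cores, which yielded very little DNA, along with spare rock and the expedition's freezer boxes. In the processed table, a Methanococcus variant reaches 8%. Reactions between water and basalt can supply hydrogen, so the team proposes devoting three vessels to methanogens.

Those three vessels depend on the variant having come from the rock. Its survival through processing tells me little, because contaminant lists were assembled mostly from bacterial data, whereas extraction blanks can contain archaea, methanogens included. A stray methanogen would fit the hydrogen argument just as neatly as a native one.

The 8% does not reassure me either. Discarding a fraction f of reads scales everything left by 1/(1 − f), so losing three quarters would turn 2% into 8%. Nobody has established a safe threshold or how commonly methanogens reach blanks.

My first and largest job is therefore to sequence the field, drilling fluid, extraction, and no-template controls, including any that gave an empty gel lane. I will search the freezer boxes today. Second, I will ensure that they get the same archaea-detecting V4V5 primers as the cores.

Third, I will return to the raw table and compare the exact variant's counts and prevalence. Finding it in laboratory blanks would implicate the bench, while finding it only in field controls would implicate sampling.

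Fourth, I will examine any overlap for aerosol transfer or barcode errors from cores rich in that variant. I will also revisit discarded genera, since reads under roughly 97% identity to references could be misnamed residents worth culturing.

Fifth, I will cross-check with SourceTracker, using the controls as sources and remembering that "unknown" can include contamination we never sampled. I will also extract spare rock independently, with new blanks.

Finally, I will label the candidate and allocate vessels. If it recurs in cores and is absent from suitable controls, it is a probable resident and earns space. If controls carry comparable amounts, it is a possible contaminant and drops down the ranking. If controls are missing, I will test same-lot reagents as a partial substitute, record its origin as unresolved, and hold the allocation until the new extractions are read.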